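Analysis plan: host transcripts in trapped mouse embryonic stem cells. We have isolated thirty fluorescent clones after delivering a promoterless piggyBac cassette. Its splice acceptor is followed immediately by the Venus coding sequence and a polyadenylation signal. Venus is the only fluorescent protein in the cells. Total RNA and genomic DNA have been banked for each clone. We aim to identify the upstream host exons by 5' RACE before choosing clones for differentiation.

We will use standard nested RACE, with antisense primers a short distance downstream of the designed acceptor. That placement becomes risky when an IRES or long linker precedes the reporter, because splicing to a later, cryptic acceptor can remove the primer sites while preserving fluorescence. Here Venus directly follows the acceptor, so the usual primers already lie in coding sequence that every fluorescence-producing transcript retains. No redesign is needed. We will sequence the products, trim the cassette bases, map the host exons and confirm each insertion by genomic flanking PCR.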